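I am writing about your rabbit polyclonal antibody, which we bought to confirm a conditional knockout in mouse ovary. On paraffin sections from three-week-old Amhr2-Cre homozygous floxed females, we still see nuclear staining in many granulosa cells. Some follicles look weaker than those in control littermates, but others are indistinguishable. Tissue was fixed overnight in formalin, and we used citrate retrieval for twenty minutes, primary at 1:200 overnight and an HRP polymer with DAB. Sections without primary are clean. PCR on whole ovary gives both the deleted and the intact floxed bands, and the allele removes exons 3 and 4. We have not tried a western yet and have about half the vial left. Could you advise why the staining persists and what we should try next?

The most likely explanation is incomplete recombination. Amhr2-Cre is often mosaic in granulosa cells, which fits the variation between follicles. Your PCR confirms some deletion but cannot show how much, because whole ovary includes cells that never express Cre.

The antibody could also be detecting a shortened protein, if the transcript lacking exons 3 and 4 is translated and retains the epitope. Please compare the immunogen region on the datasheet with the deletion, and check whether splicing exon 2 to exon 5 preserves the reading frame. A third possibility is cross-reactivity, which omitting the primary does not test.

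First, titrate at 1:200, 1:500, 1:1000 and 1:2000, with mutant and control sections on one slide and identical DAB times. This uses little antibody and can reveal differences hidden by saturation. Negative cells beside strongly positive ones would indicate mosaicism.

Next, isolate granulosa cells by follicle puncture for qPCR within exons 3 and 4 and a western. Substantial intact transcript and full-length protein support incomplete deletion, whereas a smaller, mutant-specific band suggests truncation. Unchanged staining despite transcript loss points to cross-reactivity or long-lived protein.

If deletion is mosaic, a floxed/null breeding scheme usually helps. If specificity remains doubtful, use an antibody against the deleted region or an exon-specific in situ assay such as BaseScope.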